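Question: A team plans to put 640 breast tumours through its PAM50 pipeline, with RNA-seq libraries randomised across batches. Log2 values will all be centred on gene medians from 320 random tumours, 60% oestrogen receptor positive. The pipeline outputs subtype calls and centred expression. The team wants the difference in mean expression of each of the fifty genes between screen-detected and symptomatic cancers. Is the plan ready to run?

Model answer: Batch effects are the obvious worry, but randomising the libraries guards against their tracking the route of detection.

Less obviously, the analysis uses just one of many possible references, and error bars computed under one analytical choice ignore its influence. The network layer best matching a brain region, for example, can replicate across people yet change with the metric. In PAM50, even large, receptor-matched draws disagree on about 5% of calls, since many tumours nearly tie between centroids. Recentring on the unweighted average of whole-cohort subtype means lowers that to about 1%.

To matter, however, the reference must be able to move the quantity of interest. These groups are defined clinically, so the calls never enter the comparison. Centring subtracts the same constant from every tumour's value for a gene, and it cancels exactly in a difference of means. Another draw would relabel some tumours but leave every difference and its standard error untouched. The team should run the plan with its ordinary median reference.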